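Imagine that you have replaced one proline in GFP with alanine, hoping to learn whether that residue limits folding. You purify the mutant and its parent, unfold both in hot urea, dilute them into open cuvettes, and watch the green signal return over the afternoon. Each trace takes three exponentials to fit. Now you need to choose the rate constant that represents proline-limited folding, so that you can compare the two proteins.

You will want to pick the slowest, and you could be eightfold too low. Purified GFP can apparently carry immature molecules that finish their chromophores after refolding, typically giving 10–20% of recovery near 0.02 min⁻¹. Proline-limited folding runs nearer 0.15 min⁻¹. So unfold each protein again with 5 mM dithionite to reduce its chromophore, dilute into aerated buffer without dithionite, and fit one exponential to the reoxidation. Does that rate match the same protein's slowest phase? If so, call that phase maturation, leave its amplitude out of your folding fractions, and compare the middle rate constants.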